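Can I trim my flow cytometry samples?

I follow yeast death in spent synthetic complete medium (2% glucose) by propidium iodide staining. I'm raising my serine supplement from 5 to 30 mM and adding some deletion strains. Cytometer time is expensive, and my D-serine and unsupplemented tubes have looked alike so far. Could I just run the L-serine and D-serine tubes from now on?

Keep the unsupplemented tubes. Although D-serine does nothing for survival at 5 mM, at 10–30 mM you should expect a benefit smaller than L-serine's. Using it as your baseline would shrink your apparent effect. It works despite being no nutritional substitute and leaving pH alone at 10 mM, so those checks cannot certify it inactive.

For every strain and dose, compare each isomer with unsupplemented cells, then L with D for stereospecificity. Gene requirements can fade at high doses too. This pattern comes from one strain and medium, so verify yours.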